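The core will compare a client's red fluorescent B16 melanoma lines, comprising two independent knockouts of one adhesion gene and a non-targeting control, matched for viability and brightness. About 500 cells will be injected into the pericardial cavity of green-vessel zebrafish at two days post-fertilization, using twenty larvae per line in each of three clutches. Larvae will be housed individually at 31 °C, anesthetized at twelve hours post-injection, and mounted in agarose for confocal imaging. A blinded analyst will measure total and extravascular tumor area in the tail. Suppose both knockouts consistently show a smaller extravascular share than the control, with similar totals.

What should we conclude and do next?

Agreement between two independent knockouts across three clutches would make an off-target edit or an unusual batch of larvae an unlikely explanation. Matched brightness and viability, together with blinded scoring, also remove the obvious detection biases. Although 31 °C is cool for mouse cells, all lines share that temperature, and twelve hours leaves little time for growth differences to dominate.

The injection site limits the interpretation somewhat. Cells placed in the pericardial cavity may reach the circulation by invasion or directly through needle damage, so their presence in the tail says little about intravasation. That does not undermine this comparison, because the extravascular share concerns cells that have already arrived, and similar totals argue against a large difference in delivery.

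The more serious risk is that area reflects cell shape as well as cell number. Melanoma cells tend to be compact inside vessels and can flatten along the outer wall after leaving. Cells lacking an adhesion gene might cross just as often but stay rounded, giving a smaller extravascular area in both knockouts and every clutch. Similar totals offer only partial reassurance. If a fifth of the control's area lay outside vessels, halving that portion through rounding would cut the share to about 11% while lowering the total by just 10%, which could easily be lost in variation between larvae. Reduced exit remains plausible, but area alone cannot separate the two explanations.

The supported conclusion is that losing the gene reduces the extravascular share of tumor area at twelve hours. Before calling this an extravasation defect, the blinded analyst should return to the existing confocal stacks and count cells inside and outside vessels in three dimensions, using volume where clumps cannot be resolved. A persistently lower fraction would support impaired extravasation, whereas equal fractions would point to altered spreading after exit.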